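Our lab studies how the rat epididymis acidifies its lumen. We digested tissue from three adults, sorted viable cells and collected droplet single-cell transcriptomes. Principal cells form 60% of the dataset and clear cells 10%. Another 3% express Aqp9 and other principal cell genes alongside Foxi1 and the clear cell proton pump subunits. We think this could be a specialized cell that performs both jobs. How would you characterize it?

Compare this cluster with an artificial principal-plus-clear profile before treating it as a cell type. Clear cells are sealed to principal cells by tight junctions, and pairs that resist digestion can slip through a sorter. In dissociated epithelia, doublet estimates can run to about three barcodes in ten. The manufacturer's much lower figure cannot reassure you, because it counts only independent cells landing together.

Work on one rat at a time, clustering before any integration. Score the cell cycle and protect clusters marked by Mki67 and related genes, since division can also produce high counts and blended identities.

To make the artificial profile, find each gene's mean normalized expression in principal cells and in clear cells, then average those two values equally. Correlate the result with your candidate's mean. The warning sign is a value of 0.99 or above that surpasses the correlation with either parent alone.

Look for three further signs: more UMIs and genes than either parent, no markers distinguishing it from both, and an accumulation of DoubletFinder calls. For that tool, set pN to 0.25, sweep pK for each rat and begin with a 20% expected rate. When all four signs are present, take the cluster out and document it as putative doublets.

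Your fractions imply an overall rate of fAB / (2 × fA × fB) = 0.03 / (2 × 0.60 × 0.10), or 25%, which is believable for an epithelium. The formula presumes random partners and runs high when pairing is selective. Should one rat give an extreme figure, examine its digestion, ambient RNA and whether genuine cells share the cluster.

Next, merge the cleaned animals and rerun the checks at 10% for less common pairings. See whether a different dissociation recovers the population, and consult any available lineage tracing.

Computation with working cutoffs cannot rule out a rare dual-function cell. Singlet-sized libraries or exclusive markers are grounds to keep it. Before claiming it, stain sections for AQP9, FOXI1 and a membrane marker, and look for both programs within one cell boundary.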